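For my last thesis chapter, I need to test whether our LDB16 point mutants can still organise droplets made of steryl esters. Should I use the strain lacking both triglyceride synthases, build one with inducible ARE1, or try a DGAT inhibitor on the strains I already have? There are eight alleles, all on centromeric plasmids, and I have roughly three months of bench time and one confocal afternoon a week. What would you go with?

I'd use the dga1Δ lro1Δ strain, with LDB16 deleted, and grow it at 37 °C. Its droplets are essentially all steryl ester, and your plasmids can go straight in. At 30 °C they are so few and small that even the null looks mild, so a defective allele could pass as normal. Warming raises steryl ester content and droplet number, bringing out the null's tiny and supersized droplets.

Mammalian DGAT inhibitors aren't dependable in yeast and would leave Lro1 making triglyceride. Inducible ARE1 is better for watching droplets form, but it needs the other acyltransferases removed and time courses that your confocal slots won't cover.

- In weeks 1 to 3, delete LDB16 if necessary, verify it by PCR, and transform in the eight alleles, wild-type LDB16 and empty vector.
- In week 4, grow just the two controls from OD600 0.1 for 24 hours at 30 and 37 °C. Proceed if they stay viable, reach stationary phase and separate clearly at 37 °C. Confirm by TLC that triglyceride is essentially absent.
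- In weeks 5 to 10, image four alleles plus both controls per session, giving three independent replicates and leaving two weeks spare.

Grow cells in inositol-free selective medium throughout, since inositol changes the seipin phenotype. Stain with BODIPY 493/503 at 1 µg/ml and score droplet number and size blind in at least 100 cells per sample. Compare whole size distributions, because the extremes can cancel in a mean.

Blot for the mutant proteins at 37 °C, because an unstable one will look like a specific defect. Then test any failing alleles in a triglyceride-only are1Δ are2Δ ldb16Δ strain, if you can make it alongside, to see whether the defect is particular to steryl esters. Use 37 °C there too, since an allele may simply be heat sensitive.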